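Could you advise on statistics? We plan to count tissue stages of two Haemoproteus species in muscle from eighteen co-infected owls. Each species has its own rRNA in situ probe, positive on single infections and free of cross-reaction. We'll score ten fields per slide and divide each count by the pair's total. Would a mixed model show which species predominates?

Look first at that total, which assumes that two recognition reactions work equally well. Whenever one target is recovered less readily, its companion gains share by default. Single-cell sequencing, for instance, can understate gene editing by missing long deletions, possibly because their shortened products are poorly recovered.

A weaker probe would similarly hand your model a false winner. Plasmodium probes with the same credentials can miss parasites in co-infected tissue, so I'd suspect yours until checked.

For every owl, stain an adjacent section with a genus-wide probe, repeating some to gauge sampling noise. Compare its density, G, with the species densities, A and B. Report any real deficit as unassigned. Provided the genus probe sees both equally and no third species is present, the first species' share lies between A/G and 1 − B/G. Model both limits, and claim predominance only if the lower clearly exceeds half.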